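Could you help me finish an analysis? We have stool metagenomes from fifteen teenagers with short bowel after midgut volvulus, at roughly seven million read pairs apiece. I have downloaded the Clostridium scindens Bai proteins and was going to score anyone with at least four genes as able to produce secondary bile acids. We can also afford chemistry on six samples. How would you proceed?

I would replace the four-gene score with a call anchored on baiE. Your patients could pass on baiA, baiB, baiCD, baiF and baiH while making virtually no secondary bile acids, likely because other organisms carry similar enzymes.

Start by expanding your download with uncultured Oscillospiraceae (CAG:103, UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25, plus homologs as decoys. Otherwise you may overlook real producers. Try 80% identity over 30 residues with two independent fragments per gene. Resist easing that to gain hits, as you may catch baiE-like genes unconnected to a complete operon.

Tabulate each gene separately. Treat baiE with baiG or baiI as a yes, checking for the other five, and absence of all three as a no. Inspect mixed cases, letting baiE break the tie, since neither partner is required for production.

Qualify your negatives. Expected fragments equal read pairs × abundance × gene length / genome length, so a 0.1% carrier with a 3.5 Mb genome gives you just one fragment of a 500 bp gene.

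These rules remain tentative, so divide your six assays among positives, negatives and baiE-only cases.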